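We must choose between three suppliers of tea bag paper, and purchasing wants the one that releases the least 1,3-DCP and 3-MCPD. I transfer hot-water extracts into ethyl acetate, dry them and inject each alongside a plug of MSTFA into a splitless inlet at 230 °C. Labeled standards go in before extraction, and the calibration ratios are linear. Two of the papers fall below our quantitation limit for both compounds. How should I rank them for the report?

Hold the ranking until you have checked the injection, because those two papers may be measurable. Your derivatives form in the liner, and MSTFA, which boils near 130 °C, probably escapes a 230 °C inlet before the reaction is done. Linear ratios cannot reveal this, as the labeled standards lose signal in step with the analytes.

First, prepare a benchmark. Heat equal volumes of standard and MSTFA for 60 minutes at 70 °C under an unpierced septum.

Second, lower the inlet to 100 °C. Use 60 seconds splitless, 1.5 mL/min helium, a 60 °C oven, a deactivated retention gap and a keeper such as propylene carbonate. Load the syringe with 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract.

Third, test temperatures above and below that, including your present one, about four times each. Divide each raw area by the benchmark area for the same injected amount, remembering that the benchmark was diluted twofold. Pick the setting with the best yield and precision for the limiting compound. Going too cold hurts both reaction and transfer. Laboratories have had mixed results with this approach, so the comparison on your instrument matters.

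Fourth, use an inlet program if you have one. A constant 100 °C tends to deliver only a third to a half of the possible signal. A 60 °C start, a 2 °C/s climb to 250 °C and 120 seconds splitless can give roughly half for 3-MCPD and considerably more for 1,3-DCP.

Fifth, recalibrate under the chosen conditions, still adding the labels before extraction. Verify the new reporting limit with spiked paper extracts, and follow high standards with blanks to catch buildup in the cool liner.

Finally, rerun replicate samples from all three suppliers and rank them only where differences exceed the scatter. If two remain below the limit, report that you cannot distinguish them.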